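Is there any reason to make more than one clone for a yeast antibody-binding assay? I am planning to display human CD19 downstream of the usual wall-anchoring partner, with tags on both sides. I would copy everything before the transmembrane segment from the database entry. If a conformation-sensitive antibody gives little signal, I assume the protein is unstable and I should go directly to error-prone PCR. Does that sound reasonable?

Copying the entire region and mutating it if it fails is common, but it builds an avoidable handicap into the library. Your insert includes the native signal peptide and a largely hydrophobic run of 13 residues next to the membrane. Together they cut both tag signals severely and almost wipe out conformational binding.

Do they also spoil folding? My bet is that they do. Is that through clumping inside the cell? It might be, though they could mainly hinder delivery by associating with membranes or being cleaved.

Clone versions with neither segment, with each separately, and with both. Compare the two tags and antibody binding over three independent inductions. For CD19, dropping both is best, leaving P20 to P278.

You are partly right about instability, which keeps even the shortened wild type near background with the antibody despite good display. Mutagenesis followed by sorting for binding relative to display raises that signal about tenfold or more. Keep the error-prone PCR in your plan, but use the shortened gene as its template.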